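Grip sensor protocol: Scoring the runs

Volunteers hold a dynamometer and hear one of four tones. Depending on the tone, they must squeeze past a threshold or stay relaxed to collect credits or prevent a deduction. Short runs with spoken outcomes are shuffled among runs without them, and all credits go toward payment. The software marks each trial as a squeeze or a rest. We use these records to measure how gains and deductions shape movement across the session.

1. Write down the prediction that unannounced runs will show more Pavlovian bias. Tones keep their learned value, and squeezing is likely to fall mainly when a deduction looms. Support comes from limited button-press evidence, so verify it on this device.
2. Obtain four accuracies per person and run, then form (squeeze-to-collect − squeeze-to-prevent) + (rest-to-prevent − rest-to-collect). Average only within run type, because a session mean blends two potentially different levels.
3. Display each condition's change beside total accuracy. This step matters most, since extra correct rests on deduction tones can raise both the bias and the total.
4. Model accuracy as action × valence × run type × centered run number, with a participant slope for the action × valence × run type term if estimable. Shuffling does not remove learning, and omitting that slope can exaggerate precision.
5. Rerun the analysis on single trials with a logistic link, because nearly perfect squeezing for credits can mask a general hesitancy.
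6. Collect control ratings after each run. Diminished perceived control and cautious responding can yield the same score, so interpretation needs further evidence.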